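A mouse that loses interest in a two-choice task keeps picking one side. These spells supply so many errors that pooled trials suggest mice repeat mistakes, although engaged mice tend to switch after them.

Similarly, cartilage microtissues thawed directly into serum-free medium can lose their outer cells, probably from osmotic stress, while the healthy core keeps total viability high. Both summaries conceal components that behave differently.

**Exercise**

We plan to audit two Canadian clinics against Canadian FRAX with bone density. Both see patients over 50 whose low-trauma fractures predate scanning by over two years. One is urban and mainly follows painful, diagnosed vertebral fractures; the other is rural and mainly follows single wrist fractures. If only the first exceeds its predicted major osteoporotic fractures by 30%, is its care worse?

**Solution**

The benchmark merges unlike patients under "prior fracture", and merging mutes whatever distinguishes one kind. Vertebral patients correspond to the engaged trials or the outer cells, although here their risk is understated rather than reversed. A 30% excess is about what their history predicts, so blaming care would be unjustified.

Recalculate each patient's expectation using the registry-derived corrections. Multiply major fracture probability by 1.3 after a clinical vertebral fracture or multiple fractures, and hip probability by 1.7 after multiple fractures. A single hip or wrist fracture takes no correction. Then compare observed ten-year incidence with prediction within each history group, treating death as a competing risk.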